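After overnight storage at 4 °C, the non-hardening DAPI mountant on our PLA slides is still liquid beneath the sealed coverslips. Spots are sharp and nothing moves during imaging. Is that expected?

Yes, that's expected. Non-hardening mountant stays liquid, and the seal is what holds the coverslip in place. Sharp, stationary spots mean the slides are fine, so carry on imaging.

1. Store them flat and dark at 4 °C, and aim to image within a few days. For longer storage, −20 °C is usual if your mountant's instructions allow it.
2. Let them reach room temperature before imaging to avoid condensation and focus drift.
3. Wipe off immersion oil gently, since pressure can slide the coverslip and shear the cells, and touch up any gaps in the seal.

Image samples and controls after a similar time in storage, so that any fading affects them equally.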